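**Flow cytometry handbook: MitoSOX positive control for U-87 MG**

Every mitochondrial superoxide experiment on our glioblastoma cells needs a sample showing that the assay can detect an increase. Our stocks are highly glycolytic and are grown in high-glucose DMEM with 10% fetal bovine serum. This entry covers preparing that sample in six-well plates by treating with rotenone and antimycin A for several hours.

1. **Make the treatment medium with glucose-free DMEM.** This matters most, because inhibitors in growth medium may leave fluorescence almost unchanged. Removing glucose alone also does little, whereas the two together can raise it sharply.
2. Keep glutamine and cystine normal, and use dialyzed serum. Ordinary serum at 10% returns about 0.5 mM glucose.
3. Add 0.5 µM rotenone and 100 µM antimycin A, or 1–10 µM antimycin if that proves effective. Extra drug is unlikely to overcome glucose.
4. Rinse wells twice with warm PBS to clear residual sugar, then add the treatment medium.
5. Incubate for 4–6 hours. Shorten this if cells die, as those rich in SLC7A11 may during starvation.
6. Load 5 µM MitoSOX for 30 minutes in glucose-free buffer. Standard HBSS would restore glucose.
7. Wash and acquire promptly with a compatible viability dye, since dead cells distort the median.
8. On your first run, include vehicle and inhibitor wells both with and without glucose. Experience elsewhere is inconsistent, and this shows whether your cells need withdrawal.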